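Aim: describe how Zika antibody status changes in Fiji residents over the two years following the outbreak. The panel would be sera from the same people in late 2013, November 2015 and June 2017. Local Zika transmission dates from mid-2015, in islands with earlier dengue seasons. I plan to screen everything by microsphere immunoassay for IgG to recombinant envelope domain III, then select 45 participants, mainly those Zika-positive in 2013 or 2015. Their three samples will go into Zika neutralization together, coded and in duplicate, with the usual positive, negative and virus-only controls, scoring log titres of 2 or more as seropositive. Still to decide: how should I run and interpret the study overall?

Zika serology is easiest to interpret in people with no previous flavivirus infection, where reactivity implies Zika exposure. Many Fiji residents will instead carry dengue antibodies. Domain III is more specific than whole envelope, but imperfectly so, and dengue antibodies can also neutralize Zika, particularly after recent or repeated infection. The usual assay controls cannot reveal this.

The dates show why it matters. Late 2013 precedes local transmission, so positives then are most plausibly cross-reactive or nonspecific, barring travel or unrecognised circulation. Selecting them deliberately enriches the 45 for misleading results. Fading dengue cross-reactivity could then resemble waning Zika immunity, while a dengue boost could resemble Zika seroconversion. A log titre of 2 reduces this risk without guaranteeing specificity.

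Selection also matters in its own right. Choosing early positives favours apparent decline through regression to the mean and largely omits people infected after November 2015, so the subset cannot represent population change.

The study should therefore add IgG and neutralization assays for all four dengue serotypes on the same sera, and use 2013 as a pre-outbreak specificity baseline. Waning should be assessed mainly in people negative in 2013 who seroconverted by 2015, with at least a fourfold Zika titre rise, comparing their Zika and dengue trajectories. Those positive in 2013 should be analysed separately, and some later converters and persistent negatives included. Overall status changes should come from the full panel, with continuous titres reported for the subset. A Zika decline despite stable dengue titres would support real waning, though not necessarily loss of protection.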